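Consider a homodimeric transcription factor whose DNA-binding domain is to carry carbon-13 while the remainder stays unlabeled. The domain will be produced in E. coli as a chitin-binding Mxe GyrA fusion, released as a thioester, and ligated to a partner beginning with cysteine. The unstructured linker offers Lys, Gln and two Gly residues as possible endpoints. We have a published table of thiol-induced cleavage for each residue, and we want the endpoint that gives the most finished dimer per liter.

Only fusion that is still intact at harvest can become thioester. Every useful molecule must be expressed, survive the culture, react with thiol and ligate, so:

Yield = fusion expressed × fraction intact × fraction thiolyzed × fraction ligated.

A thiol cleavage ranking describes the third factor. Yet the linkage that thiol attacks on the column is also open to water in the cell, so improving the third factor can damage the second. At 25–37 °C, Lys, Arg or Gln may leave little more than half intact. Gly tends to leave nine tenths or more. Sluggish thiolysis can be helped with time and concentrated thiol, whereas hydrolyzed material is lost for good. The procedure follows from this difference.

1. End the fragment at one native Gly, and build the other as a backup.
2. Measure survival in an unlabeled culture expressed for about six hours at 25 °C. On a thiol-free gel, let F be fusion intensity divided by fusion mass, and let I be the same ratio for free tagged intein. Each cleavage leaves one intein, so the fraction lost is I/(I + F). If it is high, move the junction or try 18 °C. Cooling also reduces expression, so compare intact fusion per liter.
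3. Load chitin without thiols, then apply 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Examine the beads for leftover fusion and confirm a mass 124 Da above the free acid.
4. Check the partner. An Ssp DnaB fusion can also cleave in cells, so consider uncovering the cysteine with a protease.
5. Before buying isotope, ligate as near 1 mM as solubility permits. A dimer needs two ligated chains, so efficiency p gives about p² complete dimers. Recover and religate unreacted fragments. If ligation stays poor with soluble fragments, consider split-intein trans-splicing, which alters more linker residues.
6. Assay DNA binding by the product.

The equation is general, but the advantage of Gly rests on narrow evidence, and other laboratories' findings are mixed. Let the pilot decide, and do not assume it for other inteins or structured junctions.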